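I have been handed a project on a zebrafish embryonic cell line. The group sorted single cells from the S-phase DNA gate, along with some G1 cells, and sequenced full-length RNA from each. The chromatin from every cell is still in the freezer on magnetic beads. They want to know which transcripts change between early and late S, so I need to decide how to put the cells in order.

Sequence the frozen DNA and order the cells by how much genome each has copied. Seurat's defaults would be quicker, but its markers come from human tumors, and it assigns G1 whenever both scores are negative. That can mislabel most S-phase mouse stem cells. I don't know the rate in zebrafish, so I will check it against the DNA and discard nothing for a G1 label.

I need about four million reads per cell, counted in 40–80 kb bins and corrected against the G1 cells. A two-state hidden Markov model will call replicated bins. After masking blacklisted regions and abnormal chromosomes, I will calculate 100 × replicated bins / analyzed bins and keep cells scoring 10–90%.

Borrowing a mouse list is no shortcut, because progression markers transfer poorly. I will fit log expression against my score with generalized additive models, keeping genes with a false discovery rate below 0.05 and at least 1 TPM in at least 20% of cells. Their diffusion map should follow replication, and plk1 should rise along it in independent data.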